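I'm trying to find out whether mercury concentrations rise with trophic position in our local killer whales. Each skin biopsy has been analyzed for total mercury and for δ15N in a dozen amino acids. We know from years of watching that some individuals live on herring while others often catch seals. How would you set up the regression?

Most people would derive the predictor from glutamic acid and phenylalanine, but that compresses whale trophic positions and distorts the slope. Use proline instead: TP = 1 + (Pro − Phe − 3.1)/4.5.

First see whether your known herring-eaters and seal-eaters land one level above their average prey, since success varies between labs. If they do, regress log mercury on TP. Leave out other populations, tissues and species, whose rankings may be wrong. To look for occasional seal-eaters, cluster several amino acids together, as threonine will not reliably reveal them.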